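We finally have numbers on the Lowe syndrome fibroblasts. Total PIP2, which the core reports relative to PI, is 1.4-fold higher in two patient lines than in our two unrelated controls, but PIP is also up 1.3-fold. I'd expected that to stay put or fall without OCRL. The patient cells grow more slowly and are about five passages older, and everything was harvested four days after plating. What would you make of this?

My best bet is that PI is lower in the patient cultures. A drop of about 25% would explain both rises, and PIP2/PIP is up only about 8%, so I wouldn't attribute this to OCRL yet.

1. Growth state is the likeliest cause, since older, slower cells will be less confluent on day four and possibly senescent. Match passages, adjust seeding to reach equal confluence, and feed everything 24 hours before harvest.
2. Donor variation could produce this difference with only two lines per group. Add controls or, better, re-express OCRL in the patient cells alongside a phosphatase-dead version.
3. Both lipids may really have risen. PIP needn't fall without OCRL, because most PI4P comes from PI 4-kinases.

First, ask the core for PI, PIP and PIP2 separately, corrected to internal standards and normalized to PC, PS or protein. Low PI with steady PIP and PIP2 would confirm a denominator effect, possibly without another run. These normalizers can be noisier than PI, so leave the question open if the scatter could hide a 25% drop.

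Then repeat with three independent matched platings, including one control at both low and high density to see whether confluence alone reproduces the pattern.

If totals remain ambiguous, stain for PI(4,5)P2 and EEA1 using a protocol that preserves internal membranes. OCRL loss can cause clear endosomal accumulation with little change in the total.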